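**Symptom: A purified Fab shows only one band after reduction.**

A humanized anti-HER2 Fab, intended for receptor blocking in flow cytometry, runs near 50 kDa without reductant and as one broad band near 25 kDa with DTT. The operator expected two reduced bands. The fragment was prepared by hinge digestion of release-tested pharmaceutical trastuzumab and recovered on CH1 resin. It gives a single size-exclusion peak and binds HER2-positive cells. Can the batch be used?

A single band arises when two chains of similar size migrate together, as the light chain and Fd (VH-CH1) often do. When those chains are co-expressed to make recombinant Fab, the same pattern can hide Fd homodimers, because some humanized heavy chains pair with themselves and escape retention by the chaperone BiP. Your fragment, however, was cleaved from verified pure IgG, in which every heavy chain already had its light chain. Hinge digestion preserves those partners. Accept the band as normal, measure the concentration by A280 and use the batch.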